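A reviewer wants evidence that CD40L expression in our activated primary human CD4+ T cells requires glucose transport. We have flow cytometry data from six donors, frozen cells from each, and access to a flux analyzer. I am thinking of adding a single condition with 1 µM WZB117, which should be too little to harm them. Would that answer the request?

No, because even 1 µM can reduce these cells' oxygen consumption, while full glycolytic blockade requires roughly 100 µM. Published experience is mixed, so test both effects yourself.

Record baselines with glutamine but no glucose, inject vehicle or doses spanning 1–100 µM, and monitor respiration for 25 minutes. Any drop is independent of glucose import. Then supply 1 g/L glucose. Accept only doses that largely prevent the resulting acidification while preserving respiration and viability. Expect none, and be ready to answer the reviewer by staining CD40L after glucose removal and add-back.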